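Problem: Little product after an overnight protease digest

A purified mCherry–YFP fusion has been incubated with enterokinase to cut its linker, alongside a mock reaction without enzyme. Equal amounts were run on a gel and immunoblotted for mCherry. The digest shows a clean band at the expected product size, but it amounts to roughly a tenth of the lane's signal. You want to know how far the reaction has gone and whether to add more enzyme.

Check detection before changing the reaction. Liberated mCherry may register much more weakly than intact fusion, and a faint product band is compatible with half or more of the protein being digested.

Start with the image you have. Using only the full-length bands, compute 1 − digest/mock. If the precursor has lost far more signal than the product has gained, suspect under-detection. Nonspecific degradation also removes precursor, and small decreases are hard to measure.

Next, blot both reactions with anti-GFP to follow the other half, and compare the product's share between antibodies. Because both halves could be lost alike, measure FRET too. Cleavage is (mock − digest)/(mock − complete digest), using the FRET value of each.

To correct the mCherry blot, load equal amounts of complete digest and mock beside the sample. Set k to the former's product signal divided by the latter's full-length signal, and use product/(product + k × full-length). If k were 0.1, an apparent 10% would become 53%.

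Poor transfer is only a suspected cause, and your k may differ. Add enzyme only if the verified fraction is too low.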